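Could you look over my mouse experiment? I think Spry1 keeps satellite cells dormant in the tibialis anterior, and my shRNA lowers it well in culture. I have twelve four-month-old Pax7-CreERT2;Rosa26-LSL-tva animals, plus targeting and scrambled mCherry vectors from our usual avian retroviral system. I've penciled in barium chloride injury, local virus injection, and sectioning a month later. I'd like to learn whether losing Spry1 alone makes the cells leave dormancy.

Drop the barium chloride, because it triggers the very activation you want to attribute to Spry1 loss. RCAS prefers cycling cells, yet repeated systemic doses can give scorable labeling in intact muscle. From the third day after tamoxifen, give three daily tail-vein injections of concentrated stock, then fix the tibialis three weeks after the last. Expect scrambled mCherry+ single cells to exceed 95% Pax7+ and stay below 5% MyoD+. Look for knockdown to raise MyoD and the ratio of red fibers to red single cells. Labs have had uneven success, so check labeling in a couple of animals first.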